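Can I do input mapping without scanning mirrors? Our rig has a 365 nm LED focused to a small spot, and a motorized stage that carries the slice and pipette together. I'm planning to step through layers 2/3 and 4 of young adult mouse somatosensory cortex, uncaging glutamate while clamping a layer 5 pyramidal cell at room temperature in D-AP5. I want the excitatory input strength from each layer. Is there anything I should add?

Best answer: Add a way to silence parvalbumin (PV) interneurons, and map each cell with and without it. One-photon uncaging in these pathways triggers PV inhibition, costing standard maps around a third of the input visible under silencing. Your LED releases glutamate onto the same mixture of cells, so expect a loss and measure its size on your rig.

Give PV-Cre mice a Cre-dependent eNpHR3.0 virus 2–4 weeks in advance, and check expression throughout the mapped region. Fit a full-field 593 nm source that comes on 7 ms before each UV pulse and stays on until 60 ms after. It should abolish evoked spikes in labeled cells, at least halve fast inhibitory currents, and have no effect on slices without opsin. Skip bath GABA-A blockers, which invite epileptiform activity.

Alternate yellow and dark trials at each stage position. Holding near chloride reversal and summing excitatory currents that begin at 3–25 ms, minus spontaneous events, is a serviceable starting point. A bigger signal doesn't prove a more accurate wiring diagram, so show both maps for each layer.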